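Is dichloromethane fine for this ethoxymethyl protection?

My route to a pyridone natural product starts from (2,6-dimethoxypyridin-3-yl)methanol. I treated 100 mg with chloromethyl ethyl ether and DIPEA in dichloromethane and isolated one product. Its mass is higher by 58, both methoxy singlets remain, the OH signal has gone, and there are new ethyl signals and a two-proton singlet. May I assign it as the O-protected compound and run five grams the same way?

Yes, go ahead. This reagent causes trouble when the substrate is a free NH 2-pyridone, where nitrogen and oxygen compete. Dichloromethane or silver carbonate can then favour nitrogen, and DIPEA in DMF is the better starting point.

Both of your ring oxygens already carry methyl groups, so there is no pyridone tautomer. You are protecting an ordinary primary alcohol, and the lost OH and retained methoxy signals support your assignment. Scale up in dichloromethane with cooling during the addition, keep the carcinogenic chloromethyl ether in the hood, and characterise the product as usual.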